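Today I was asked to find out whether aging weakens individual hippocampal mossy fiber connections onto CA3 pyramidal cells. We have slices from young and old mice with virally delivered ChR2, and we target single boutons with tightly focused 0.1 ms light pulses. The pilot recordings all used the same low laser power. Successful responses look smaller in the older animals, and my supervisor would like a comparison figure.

Equal power doesn't mean equal drive. Depth and expression probably shift the energy a bouton needs, potentially by more than tenfold. If the old boutons sit nearer threshold, they might give sluggish, roughly single-vesicle responses despite having normal strength. That alone could mimic a twofold loss.

So I'll compare plateau amplitudes. Each bouton gets an ascending energy series starting below threshold, with 80–100 sweeps per setting, scored over at least 10 ms. I'll fit a sigmoid to the mean responses and align boutons by half-recruitment energy. Only successes from the lowest setting with stable amplitude, stable failure rate and short, consistent latency will enter the figure.

Simply using full power would enlarge the activated area. I'll keep the spot small and verify, in 2 µm offsets at each chosen setting, that the response is gone about a spot's width away.

I can't assume hippocampal boutons show this threshold effect, since the evidence is limited and varies among labs. My curves will show whether they do, and whether any age difference survives.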